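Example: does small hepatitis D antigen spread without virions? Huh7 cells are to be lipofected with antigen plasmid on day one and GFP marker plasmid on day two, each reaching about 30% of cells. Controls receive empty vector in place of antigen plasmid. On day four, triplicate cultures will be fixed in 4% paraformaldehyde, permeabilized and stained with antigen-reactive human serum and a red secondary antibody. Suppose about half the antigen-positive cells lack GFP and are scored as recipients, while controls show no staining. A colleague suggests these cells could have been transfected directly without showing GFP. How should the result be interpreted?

I start with what the two colours report. Red tells me that a cell contains antigen, whether it made that antigen or received it. Green tells me that it took up and expressed the GFP plasmid on day two. Calling a red-only cell a recipient assumes that every cell transfected on day one also turned green.

If the plasmids had been mixed in the same lipid complexes, that would be a fair approximation, with a modest minority of exceptions. Here they are delivered on different days, so uptake is largely a separate event. With no spread at all and independent transfections, I would expect 9% of cells to have both colours and 21% to be red only. That means about 70% of antigen-positive cells would lack GFP.

The observed half is actually below that figure. Some cells are probably easier to transfect on both days, which would increase the overlap and could readily give 50%. For direct transfection to be a minor explanation, nearly all the first day's transfected cells would have to be hit again, which is implausible when the second round reaches only 30%.

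Could the red signal be something else, or the green be hidden? The blank empty-vector controls argue against nonspecific serum staining, and GFP generally survives paraformaldehyde well. Neither is likely to matter much, but those controls cannot tell me how antigen got into a cell.

I would side with the colleague: this result provides no evidence of spread, and the supposed recipients are most likely directly transfected cells. It does not exclude a little transfer either. To test that, I would express antigen and GFP from one plasmid, wash off residual complexes, and coculture those donors with separately labelled, untransfected cells. Antigen inside the labelled, GFP-negative cells, above the level seen in a mixture fixed immediately, would support transfer.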